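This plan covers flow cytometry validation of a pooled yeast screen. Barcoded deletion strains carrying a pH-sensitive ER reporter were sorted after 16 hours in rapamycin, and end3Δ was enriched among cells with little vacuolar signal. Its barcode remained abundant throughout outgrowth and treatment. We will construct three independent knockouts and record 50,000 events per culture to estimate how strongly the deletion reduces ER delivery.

The steady barcode is surprising, because a true END3 null should lose ground in a pool. The pooled strain may carry a suppressor, and we expect new knockouts to suffer heavy death by 16 hours. Dead cells lose their pH gradients, while gating them out leaves a selected minority. Collecting more events fixes neither problem.

Abundance is indirect evidence, so we will compare the archived strain, its parent and the new knockouts for growth at 25 °C and 37 °C. A viability dye at 3 and 16 hours will determine whether overnight cytometry remains usable.

Our default experiment will instead remove End3 and Pan1 through auxin-inducible degrons. Cells will receive 250 µM auxin for 90 minutes, with depletion checked by blot, followed by 200 ng/mL rapamycin. Little ER reaches the vacuole early, so the outcome will be the percentage of Atg11 puncta colocalized with Atg40, imaged at zero and three hours against vehicle and degron-free auxin controls. Overnight cytometry of myo5Δ will address delivery itself, and Pho8Δ60 activity will test bulk autophagy.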